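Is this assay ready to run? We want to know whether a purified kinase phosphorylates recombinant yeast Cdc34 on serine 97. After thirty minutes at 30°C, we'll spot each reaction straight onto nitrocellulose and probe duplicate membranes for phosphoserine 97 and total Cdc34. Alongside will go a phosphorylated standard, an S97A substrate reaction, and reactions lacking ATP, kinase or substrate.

Whenever a blank would be read as "unmodified", I look at what happens to the sample before detection. Handling can remove a modification's signal while sparing the protein, and a standard that escapes that handling won't warn you. For this very site, extracting cells in hot SDS can leave total Cdc34 visible with no phospho signal, for reasons unknown.

That problem needs an extraction, however, and you have none. Your purified protein goes directly from tube to membrane without being boiled or meeting SDS, just as your standard does. The standard is therefore a fair test of detection, and the mutant and omission controls cover specificity.

Go ahead as written. Spot equal amounts of Cdc34, keep exposures below saturation, and look for a signal that requires kinase, ATP and serine 97.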